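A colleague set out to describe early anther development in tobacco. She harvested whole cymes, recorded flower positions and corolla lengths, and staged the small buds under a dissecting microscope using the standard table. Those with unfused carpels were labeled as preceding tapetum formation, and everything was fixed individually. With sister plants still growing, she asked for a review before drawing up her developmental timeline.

The labels need checking, because unfused carpels do not establish that the tapetum is absent. Closure is slow, and under short days the inner tapetum can appear roughly two days before fusion. Her anthers could therefore be about one stage further along than she thinks.

The most valuable correction is to section the buds and score both organs in each. She should record inner and outer tapetum separately and confirm fusion internally, since apparently joined tips can retain distinct epidermises. She should also measure every pistil, using sections below 3 mm. This alone lets her order the events.

To put that order on a scale of days, she should continue as follows.

1. Measure corollas daily on the sister plants and choose a reference length R within exponential growth. Check that successive flowers have similar slopes of log length against time, because the aging depends on it.
2. Calculate when each corolla reaches R as t = t2 − (t2 − t1) × ln(L2/R)/ln(L2/L1), where L1 and L2 bracket R at times t1 and t2.
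3. Take the intervals between successive flowers, called plastochrons, and average them by position. They can double along a cyme.
4. Give each harvested cyme the index n + ln(Ln/R)/ln(Ln/Lnext). Flower n is the youngest exceeding R, Ln is its corolla length, and Lnext is that of the next flower.
5. Align the cymes by converting index differences into days with the appropriate plastochrons, then subtract successive plastochrons to age the younger buds.
6. Plot every marker against age and pistil length. Keep buds with conflicting stages, and reject any external marker found on both sides of the event it should predict.

Ages may be uncertain by about a day. The expected timing has a narrow evidence base, so her own plots should govern the timeline, with recalibration for other genotypes or conditions.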